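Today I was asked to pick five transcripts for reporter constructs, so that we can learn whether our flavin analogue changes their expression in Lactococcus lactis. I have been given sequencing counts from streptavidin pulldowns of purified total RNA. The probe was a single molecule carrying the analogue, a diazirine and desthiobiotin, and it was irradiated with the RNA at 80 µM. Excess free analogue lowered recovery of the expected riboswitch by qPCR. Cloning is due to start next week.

My constructs will only be as good as this ranking, and the desthiobiotin was present under the lamp. The tag or its linker seems to touch RNA weakly, and crosslinking fixes those contacts. That background can bury real targets. The competition result doesn't reassure me, since a target can be competed while unrelated RNA still crowds the beads.

The evidence for this is narrow, so I'll check how much RNA a ligand-free tagged probe captures at 80 µM. Unless it captures little, cloning has to wait for new data.

For those, I need a diazirine probe with a small terminal alkyne and a matching version without the analogue. I'll crosslink first, precipitate, and then click on desthiobiotin azide. Losing about half the material is a fair price. I'll choose the dose by the ratio of riboswitch recovery to that of two unrelated transcripts, then sequence triplicates against the ligand-free probe. Candidates need a log₂ fold change above 0.5 and adjusted p below 0.05. I'll clone those that free analogue displaces while unrelated transcripts stay unchanged.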